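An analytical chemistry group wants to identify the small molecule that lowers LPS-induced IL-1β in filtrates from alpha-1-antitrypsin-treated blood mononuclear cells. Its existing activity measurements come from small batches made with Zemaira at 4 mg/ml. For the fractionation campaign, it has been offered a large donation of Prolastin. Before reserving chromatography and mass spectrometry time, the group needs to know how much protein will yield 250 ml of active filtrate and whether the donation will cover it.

Volume alone suggests 250 ml × 4 mg/ml = 1 g, plus losses. That assumes every gram generates equal activity, so consider where the activity originates.

1. Each protein molecule has one cysteine, Cys232, which may be free or disulfide-capped.
2. If a fraction f is free, protein at molarity P presents the cells with thiol at T = fP.
3. Hence f = (measured thiol − blank)/P, where P is about 77 µM. Measure the thiol fluorimetrically after buffer exchange.
4. Purification with a reductant, as for Zemaira, should raise f. Buffer exchange leaves caps intact.
5. Filtrate activity tracks T, so thiol-poor Prolastin predicts roughly no activity, whatever volume is prepared.

The donation could therefore leave nothing to fractionate. Compare its f with the active lot's, and confirm with small filtrate batches tested on the same donors. Budget 1 g plus losses of a confirmed thiol-rich, active lot, keeping Prolastin as the comparator.

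Do not scale the dose by 1/f. The association rests on few donors, and neither proportionality nor causation is established.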